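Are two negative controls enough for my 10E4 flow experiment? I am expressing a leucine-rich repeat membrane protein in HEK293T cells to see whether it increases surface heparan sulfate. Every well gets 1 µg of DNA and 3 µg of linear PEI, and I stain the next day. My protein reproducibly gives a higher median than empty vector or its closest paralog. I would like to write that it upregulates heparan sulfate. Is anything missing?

Best answer: You need untreated cells and a second reagent. PEI makes cells internalize heparan sulfate proteoglycans. If your protein hinders that and the paralog doesn't, you get exactly this result with no change in resting levels. Equal dosing cannot cancel an effect that your protein modifies.

Run your three plasmids with PEI and with Lipofectamine, harvesting them alongside untreated cells without trypsin. Base your claim on Lipofectamine, provided its empty-vector well matches untreated cells. That equivalence is poorly documented, so test it, and try electroporation if it fails. Also verify similar surface expression across reagents with an antibody that doesn't bind heparan sulfate.

For each reagent, divide your protein's background-subtracted median by empty vector's to get R. Reagent dependence is log(R with PEI) − log(R with lipid). Give its confidence interval across separate transfections.

You can claim an increase if both reagents show one that goes above untreated cells. If only PEI does, and the signal just approaches untreated levels, report PEI-dependent protection as the likely explanation. Don't claim reduced endocytosis without measuring internalization.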